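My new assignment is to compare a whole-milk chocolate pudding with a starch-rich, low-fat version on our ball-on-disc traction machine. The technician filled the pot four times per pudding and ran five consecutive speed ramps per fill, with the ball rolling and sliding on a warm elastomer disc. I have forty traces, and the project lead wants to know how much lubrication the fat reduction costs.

The pot holds the same pudding throughout five ramps, so each ramp meets a more worked sample. My replicates are therefore the four fills. I will calculate means and standard deviations across fills at each speed, separately for every ramp number, and report five comparisons.

I must retain ramp 1, my only view of nearly intact pudding. The starchy version may shed friction faster and catch up with the whole-milk one. Writing that ramp off as running-in, or blending it with the rest, could understate the very cost I need to measure.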